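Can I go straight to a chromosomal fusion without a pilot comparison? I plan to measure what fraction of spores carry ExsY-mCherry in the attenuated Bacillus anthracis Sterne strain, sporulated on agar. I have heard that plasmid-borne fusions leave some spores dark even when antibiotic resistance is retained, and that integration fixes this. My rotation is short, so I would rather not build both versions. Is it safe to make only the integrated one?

Yes, build only the integrated strain. For your fusion and conditions, a single copy at amyS labels roughly nine in ten spores or more. The plasmid version leaves some dark, often a substantial share in bench experience, even when nearly all remain resistant. Resistance shows that a viable spore carries the marker, whereas labeling depends on the mother cell. Why those spores stay dark is unknown, but you can use the remedy without knowing.

Keep the native promoter and ribosome binding site on your C-terminal fusion, and expect a dimmer signal than a plasmid would give. Select a few hundred spores in brightfield before looking at fluorescence, then score them against an untagged control. Report the labeled fraction p among n spores with standard error sqrt(p(1 − p)/n), and repeat with independent preparations.

Any claim that the fusion replaces ExsY needs a separate test in a deletion mutant, with the untagged gene as a control. For your labeling question, integrate at amyS and start counting.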